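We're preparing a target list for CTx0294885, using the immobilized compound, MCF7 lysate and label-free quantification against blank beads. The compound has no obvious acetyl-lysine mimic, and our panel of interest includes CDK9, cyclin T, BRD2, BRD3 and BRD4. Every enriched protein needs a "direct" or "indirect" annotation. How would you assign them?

You are being asked for a binding route when enrichment shows only presence. People tend to fill that gap from known partnerships and the look of the molecule, but pockets can accept unfamiliar chemistry, so unexpected targets get marked as passengers. Here CDK9, which these beads capture anyway, would offer a ready excuse for BRD4, and your direct list would probably be too short.

Kinase-inhibitor beads of many chemical types enrich BRD2, BRD3 and BRD4 together. VI16743 does, and yours does more weakly. Since BRD2 and BRD3 lack the CDK9-recruiting motif, bromodomain binding is the likelier explanation. Annotate the three as "putative direct; indirect capture not excluded", regardless of CDK9 or the missing mimic. Then compete separately with increasing free ligand, BET inhibitor and MgATP. Strengthen the label if they yield to the BET inhibitor but stay when MgATP displaces CDK9, and change it if they track the kinase.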